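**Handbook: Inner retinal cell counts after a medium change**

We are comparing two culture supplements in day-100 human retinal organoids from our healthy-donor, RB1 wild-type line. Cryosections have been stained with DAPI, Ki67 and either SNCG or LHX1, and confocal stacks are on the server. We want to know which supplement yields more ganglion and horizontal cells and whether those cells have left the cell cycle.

In RB1-deficient human retinal tissue, dividing cone precursors can carry ganglion and horizontal markers, so counting requires a cone exclusion marker in the same cell. This line has intact RB1 and lacks that tumor-like population. Use the existing stains and count as usual.

1. Code the images and sample sections at regular intervals, because choosing attractive fields biases the comparison.

2. Set thresholds from staining controls and apply them to both supplements, so that scoring differences do not create an effect.

3. Count SNCG-positive cells as ganglion cells and LHX1-positive cells as horizontal cells. Follow each through the stack, because overlapping neighbors can appear to share signal.

4. Divide Ki67-positive, marker-positive cells by all cells positive for that marker to obtain the cycling fraction. Expect values near zero, since these neurons are normally postmitotic.

5. Report counts alongside percentages, because a supplement may change overall organoid size.

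6. Compare organoid-level values across independent differentiations, since sections from one organoid are not independent replicates.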